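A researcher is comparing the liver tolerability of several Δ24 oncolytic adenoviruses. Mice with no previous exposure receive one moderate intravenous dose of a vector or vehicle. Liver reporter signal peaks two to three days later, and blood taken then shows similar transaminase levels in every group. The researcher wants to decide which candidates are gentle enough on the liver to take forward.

**1. What could these normal values conceal?**

They could conceal an injury that has already passed. Capsids can destroy Kupffer cells, the resident liver macrophages, starting within the first hour. Enzymes may be high at 12 hours and back at baseline when expression peaks. Reporter brightness does not reliably rank toxicity either.

**2. How should the comparison be run?**

Collect blood from every group, including vehicle, both near 12 hours and at 48–72 hours. Assay ALT, AST and LDH, since ALT alone may not distinguish the candidates early. At each time, follow one-way ANOVA with Dunnett's test against vehicle or Tukey's test between vectors. Interpret the results alongside physical particle doses, body weights and clinical signs.

**3. Could the earlier sample replace the later one?**

No. Viral gene expression in the liver is linked to a separate, sometimes severe, late injury. Some vectors show only the early rise in BALB/c mice, but that evidence is thin and reports conflict. Test your own vector, dose and strain against vehicle at 6, 12, 24, 48 and 72 hours, then retain one early and one late bleed.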